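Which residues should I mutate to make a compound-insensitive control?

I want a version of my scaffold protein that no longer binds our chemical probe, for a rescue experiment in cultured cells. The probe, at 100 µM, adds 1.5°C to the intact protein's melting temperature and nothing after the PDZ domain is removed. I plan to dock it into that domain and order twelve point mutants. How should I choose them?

Shifts like yours can arise when molecules cling loosely to a domain's hydrophobic surface. Even detergent can produce that pattern, so there may be no pocket to mutate. Before ordering anything, melt each construct with 100 µM CHAPS under identical conditions. A matching pattern means your melts cannot justify docking there. Experience with this control varies, and detergents can decrease or increase stability, so check your protein's response in both sign and size. Choose residues only after surface plasmon resonance or calorimetry shows saturable binding with plausible stoichiometry that depends on PDZ.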